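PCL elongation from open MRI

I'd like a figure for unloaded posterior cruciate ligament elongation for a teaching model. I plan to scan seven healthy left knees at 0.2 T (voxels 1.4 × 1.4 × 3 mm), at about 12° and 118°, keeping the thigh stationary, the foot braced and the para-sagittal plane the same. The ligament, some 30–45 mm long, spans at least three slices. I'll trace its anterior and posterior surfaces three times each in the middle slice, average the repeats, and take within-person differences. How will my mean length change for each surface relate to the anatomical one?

The voxels look coarse for this job, so compare them with the change being measured. With 1.4 mm in-plane sampling, placing each end of a trace is uncertain by roughly half a voxel to one voxel, giving perhaps 1–2 mm of error in one knee's difference. Repeat tracing reduces the hand's share of that error, and averaging seven knees brings the random error of the mean to roughly 0.5–0.8 mm. Any consistent habit in choosing the attachments largely cancels within each person.

The 3 mm slices are also adequate. Because the ligament spans at least three, the middle one lies within its substance, and the fixed thigh and braced foot keep the sampled section comparable. Slight obliquity costs little: a 10–15° angle to the plane shortens a 40 mm length by about 0.6–1.4 mm, and only the difference in that shortening between positions enters your result. Tracing along each surface also follows the curve that the ligament takes near extension.

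These errors are small beside the several millimetres of lengthening expected along the anterior surface in deep flexion. The posterior surface should change much less, and a value under about a millimetre should be read as little or no change.

Your mean for each surface should therefore approximate the anatomical change in unloaded surface length between 12° and 118°, to within roughly a millimetre, which is good enough for a teaching model.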